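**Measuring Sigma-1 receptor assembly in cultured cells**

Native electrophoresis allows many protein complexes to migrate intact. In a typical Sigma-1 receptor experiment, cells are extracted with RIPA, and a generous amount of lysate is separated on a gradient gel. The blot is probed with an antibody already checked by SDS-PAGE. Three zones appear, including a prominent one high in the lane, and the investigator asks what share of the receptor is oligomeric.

Count only zones that vanish from knockout lysate on the same native gel, and regard the top zone as probably non-specific. At heavy loads it can be just as dark in cells lacking the receptor. A clean SDS-PAGE result offers no guarantee, because native samples present different epitopes and complexes.

Support the knockout comparison in two ways. First, load about 25 and 60 µg. The lighter load reduces top background, though real bands also fade. The heavier load reveals faint oligomers and is acceptable while the zones remain separate. Second, expose intact cells to the antagonist BD-1047 at 2 µM for three hours. The middle zone should gain signal as the bottom loses it.

When the controls agree, measure the middle as oligomers, O, and the bottom as protomers, P, which may include dimers. Each lane's oligomer fraction is O/(O+P). Counting the top raises this value and compresses treatment differences.

These assignments rest on one cell line, antibody and buffer, so recheck them whenever conditions change. The fraction describes only what survives extraction.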